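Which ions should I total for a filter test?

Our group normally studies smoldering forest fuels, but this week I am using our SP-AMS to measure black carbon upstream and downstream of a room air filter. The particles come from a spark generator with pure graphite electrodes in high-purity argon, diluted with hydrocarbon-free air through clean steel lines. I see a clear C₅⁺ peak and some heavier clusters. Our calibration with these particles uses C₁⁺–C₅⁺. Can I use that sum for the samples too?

Dropping C₅⁺ out of habit from smoke work, while keeping your calibration, would make both concentrations too low. The C₁⁺–C₄⁺ restriction is meant for smoldering biomass smoke, where the laser appears to char abundant organics and create C₅⁺ and heavier clusters. Graphite sparked in clean argon supplies essentially nothing to char, so your C₅⁺ comes from carbon that was already refractory.

Keep your five-ion sum. Express it in nitrate-equivalent mass and divide by both your matching relative ionization efficiency and your collection efficiency, on each side of the filter.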